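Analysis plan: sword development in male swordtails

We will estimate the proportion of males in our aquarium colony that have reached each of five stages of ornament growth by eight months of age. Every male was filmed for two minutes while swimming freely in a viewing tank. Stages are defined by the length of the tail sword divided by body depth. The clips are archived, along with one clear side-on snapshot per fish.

A fish that appears side-on may be angled away, which shortens its sword without reducing its body depth. Length scales with the cosine of that angle, so 25 degrees removes about a tenth and can suggest an earlier stage.

We will therefore compare frames throughout every clip, however good the snapshot looks, and measure where the sword lies squarest to the camera. Because the size of this error is unknown here, we will also stage a subsample from snapshots. Stages that often disagree will be merged, and any snapshot-only results labeled as probably low.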